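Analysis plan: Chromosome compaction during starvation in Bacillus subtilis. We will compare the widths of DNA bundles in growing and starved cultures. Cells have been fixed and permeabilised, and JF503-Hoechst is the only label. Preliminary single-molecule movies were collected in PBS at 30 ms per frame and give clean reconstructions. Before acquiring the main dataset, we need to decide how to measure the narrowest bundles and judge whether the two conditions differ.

Widths taken straight from PBS movies could include avoidable blur that hides compaction. We will therefore pilot fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, at a final pH of 8.0. Although PAINT requires no switching chemistry, this mixture brightens the probe without appreciably shortening events, reducing localisation error by perhaps a third. That expectation rests on fixed E. coli, so we will compare photons per frame, unmerged nearest-neighbour precision and event durations in identical fields, washing three times between buffers. If the benefit holds, both cultures will be imaged in it.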